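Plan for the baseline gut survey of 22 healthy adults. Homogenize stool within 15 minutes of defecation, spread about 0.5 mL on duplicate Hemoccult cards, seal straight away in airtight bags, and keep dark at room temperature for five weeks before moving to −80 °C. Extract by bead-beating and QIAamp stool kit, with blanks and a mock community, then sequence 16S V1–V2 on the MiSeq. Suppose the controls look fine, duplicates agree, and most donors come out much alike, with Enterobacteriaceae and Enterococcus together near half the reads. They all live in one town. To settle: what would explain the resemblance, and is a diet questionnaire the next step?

Half the reads from Enterobacteriaceae and Enterococcus strikes me as odd, since together they usually make up around a percent or less in healthy adults. So I ask what makes card storage work. Hemoccult cards were designed for thin smears that dry quickly, and the guaiac paper is no real preservative. Drying is what stops growth. Half a millilitre is a thick, wet layer, and sealing it immediately keeps the water in.

That leaves moist stool at room temperature with some oxygen for five weeks. Strict anaerobes stall or die, while these two facultative groups can multiply. Would that be enough? A hundredfold rise takes only about seven doublings, easily managed within days. Decay of anaerobe DNA could add to the shift. Duplicates would bloom alike, and neither blanks nor a mock community would reveal it, although clean blanks do argue against reagent contamination.

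I think the resemblance most likely comes from growth in the bags, so I would hold the diet questionnaire. I would split fresh stool from a few donors between immediate freezing, the planned method, and thin smears dried fully and bagged with desiccant. For the survey, I would freeze promptly or use a validated stabilizer, recollecting any samples already stored wet, because removing bloom reads cannot reliably restore the baseline.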